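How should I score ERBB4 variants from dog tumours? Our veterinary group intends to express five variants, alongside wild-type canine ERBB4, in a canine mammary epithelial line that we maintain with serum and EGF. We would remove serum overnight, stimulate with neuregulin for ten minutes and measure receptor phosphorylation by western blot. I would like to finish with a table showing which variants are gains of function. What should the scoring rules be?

Start with the assay you describe, and accept a reproducible increase over wild type at comparable expression as a positive. The rule that matters most concerns the rest: score a match with wild type as "undetermined".

In human MCF10A mammary cells, the activating variants S303F, E452K and L798R look like wild type after overnight starvation and a ten-minute pulse, yet exceed it after eight days without EGF. Scoring such matches as negative throws away real gains of function. The benefit of longer deprivation has not been established in dog cells, but it is the follow-up I would try.

1. Use early, matched passages. MCF10A cells lose wild-type ERBB4 expression over ten or more weeks in EGF medium while keeping S303F, and similar drift would distort your comparison.
2. Set up the undetermined variants and canine wild type. Add human S303F and human wild type as a control pair, to show whether the procedure reveals a known gain in your line.
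3. Culture them for eight days in EGF-free medium containing 10% serum, both with and without 50 ng/mL neuregulin-1β.
4. Blot for phospho-ERBB4, total ERBB4 and a loading control, using antibodies that recognise both species.
5. Divide phospho by total signal and compare with the corresponding wild type in the same medium. A higher ratio supports more activation per receptor. A phospho signal that merely rises in step with total ERBB4 points to abundance.
6. Measure growth in parallel. Seed 2,000 cells per well in 96-well plates in the same media, divide day 8 viability by day 0 viability, and normalise to wild type.

Enter any increases in your table with their ratios and growth values. For variants that still show no difference, write "not detected in this model" if S303F exceeded its wild type. If S303F failed too, leave them undetermined and retest them in MCF10A cells.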